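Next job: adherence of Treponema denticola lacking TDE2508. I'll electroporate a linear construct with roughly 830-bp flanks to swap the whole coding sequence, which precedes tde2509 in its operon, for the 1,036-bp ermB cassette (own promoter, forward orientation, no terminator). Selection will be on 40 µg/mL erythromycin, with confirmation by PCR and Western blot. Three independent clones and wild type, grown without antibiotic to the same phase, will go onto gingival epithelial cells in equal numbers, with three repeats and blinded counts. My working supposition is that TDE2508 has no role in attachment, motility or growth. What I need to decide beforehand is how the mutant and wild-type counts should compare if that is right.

The counts should be about the same, with all three mutant clones giving a mutant-to-wild-type ratio near 1, within the scatter of the repeats.

Since tde2509 lies downstream, could the replacement silence it and alter adherence indirectly? That would require the cassette to interrupt transcription through the operon. This one points forward, has no terminator and brings its own promoter, so transcription should continue into tde2509. Its level may not match wild type exactly, but a shift would have to be substantial, and TDE2509 would also have to influence attachment in a dose-sensitive way. Nothing here suggests that combination, so polarity is no reason to predict a difference.

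Growth without erythromycin removes drug stress from the comparison, while matched phase and equal inputs give each strain the same opportunity to attach. With motility and growth unaffected, the cells should also reach the monolayer equally well. Independent clones will expose a stray mutation in any one of them. If the supposition is right, I should see wild-type adherence in clones that lack the TDE2508 band.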